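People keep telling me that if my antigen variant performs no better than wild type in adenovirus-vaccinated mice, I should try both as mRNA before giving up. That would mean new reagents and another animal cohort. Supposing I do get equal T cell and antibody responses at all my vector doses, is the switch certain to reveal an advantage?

No, because your variant may really be no better. What is established is that a variant can tie across adenoviral doses and yet induce stronger T cell and antibody responses as mRNA, and stronger antibodies as adjuvanted protein. That is known for a HERV-K envelope point mutant, with single-shot Ad19a in mice. For your antigen, regard a tie as leaving the question open.

Changing format is useful whether the tie comes from abundant antigen in each transduced cell, the vector's innate stimulation, a dose ceiling or a missing boost. You needn't identify the cause first.

Start with about ten mice for each construct. Give an intramuscular prime and boost of 1.5 µg mRNA in lipid nanoparticles, with the 100 µL shared between the hind legs. Run an antibody ELISA, and stain splenic T cells for IFN-γ and TNF-α after 5 hours with peptide, scoring double positives. Expect smaller responses than adenovirus gives, and compare the mRNA groups with each other.

If you get your tie, keep the variant and run this cohort before deciding.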